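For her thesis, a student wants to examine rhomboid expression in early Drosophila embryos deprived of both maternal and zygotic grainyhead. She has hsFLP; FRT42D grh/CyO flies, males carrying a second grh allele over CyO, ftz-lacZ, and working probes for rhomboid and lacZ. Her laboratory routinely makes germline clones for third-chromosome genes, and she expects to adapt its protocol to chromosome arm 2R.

**1. The routine approach selects clones with ovoD. Why does it fail here?**

It requires viable grh/ovoD females, and the widely used 2R ovoD chromosome is lethal over grh alleles. The transgene is thought to interrupt grh, although that is an inference. Neither matching FRTs nor larger crosses will restore those females.

**2. How can she obtain the embryos?**

She should cross her virgins to FRT42D ubi-GFP males and heat-shock the larvae at 37°C for one to two hours on each of two consecutive days. She then mates non-Curly virgin daughters to her mutant males and hand-picks unfixed embryos that lack fluorescence. Heterozygous germlines deposit GFP in all their eggs, so this dark minority comes from mutant clones. Mothers spared the heat shock should lay virtually only green eggs.

**3. Is a selected embryo without lacZ stripes necessarily a zygotic null?**

No. The reporter may escape detection when maternal Grh is absent, so this rule could overcount nulls as much as twofold. She should check that half the suitably aged embryos stain. Otherwise, she must validate a different marker or state that zygotic genotype is unknown.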